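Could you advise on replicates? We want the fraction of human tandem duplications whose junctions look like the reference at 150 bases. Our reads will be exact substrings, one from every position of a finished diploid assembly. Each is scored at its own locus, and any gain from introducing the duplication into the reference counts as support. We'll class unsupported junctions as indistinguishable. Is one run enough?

You are inferring what a sequence is like from its failure to show up, which is risky whenever some members of a mixture are recovered less well than others. With real Illumina data, it would mislead you badly. Most unsupported duplications have distinguishable junctions that few correct reads cross, probably through poor sequencing, so distinctiveness and error-free coverage have to be measured separately.

That problem needs a step at which reads can be lost, miscalled or misplaced, and you have none. Every junction window is present, exact and scored in the right place. If none favours the duplication, the explanation lies in the sequence itself.

A second run would produce identical reads and scores. Run it once, and report the unsupported fraction as indistinguishable at 150 bases under your scoring scheme.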